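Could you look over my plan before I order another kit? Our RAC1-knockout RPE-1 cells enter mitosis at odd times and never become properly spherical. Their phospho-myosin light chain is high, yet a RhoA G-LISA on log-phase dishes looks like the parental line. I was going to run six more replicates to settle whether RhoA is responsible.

Add a G2-arrested dish of each line, using about 9 µM RO-3306 for 16–20 hours. Rac1 loss can raise RhoA only before mitosis, and log-phase lysates dilute that signal however often you repeat them. Run vehicle and double-thymidine G1/S dishes in parallel, checking enrichment by DNA content. Lyse on ice without a release period, because your lines may enter mitosis at different speeds. Compare genotypes within each condition, at equal protein, in three or more independent experiments. Support for G2 comes from one model, so examine the G1/S comparison too.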